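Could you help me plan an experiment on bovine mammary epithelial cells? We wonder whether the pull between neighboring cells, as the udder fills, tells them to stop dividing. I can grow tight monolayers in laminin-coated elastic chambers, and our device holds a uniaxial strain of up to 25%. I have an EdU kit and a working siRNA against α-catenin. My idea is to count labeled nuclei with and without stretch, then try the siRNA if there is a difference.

Block focal adhesion kinase (FAK) before and throughout stretch in your very first run, and test the siRNA under that same block. Your device pulls on cells through their matrix attachments, which can activate FAK and encourage division even when focal adhesions are barely visible. That could erase the difference you are waiting for.

1. Prepare four groups, each with a stretched and a static chamber: vehicle, FAK inhibitor, inhibitor plus control siRNA, and inhibitor plus α-catenin siRNA.
2. Keep the cells confluent for about 40 hours in medium with normal calcium.
3. Dose both chambers of each pair two hours before stretching, and leave the drug in. Try 10 µM PF-573228, then titrate to the least that blocks the FAK response while preserving attachment and countable labeling.
4. Apply 20% strain for six hours. Add 10 µM EdU and hold the strain for another two.
5. Stain spare chambers for FAK phosphorylated at Tyr925 and image the basal plane. Look for a rise with stretch that the drug prevents.
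6. Within each run, calculate R = stretched EdU-positive fraction / static EdU-positive fraction for every group. Compare log R across at least four independent runs.

A concealed junctional brake predicts R near one in vehicle, below one with inhibitor or inhibitor plus control siRNA, and near one again after α-catenin depletion. If neither FAK nor EdU moves, make sure the cells actually deform.

For corroboration, activate RhoA without stretch and confirm that vinculin gathers at junctions rather than matrix adhesions. Any inhibition should disappear in isolated cells or at about 40 µM calcium, although partial knockdown may spare it. Limit blebbistatin controls to about eight hours, since a full day can fragment nuclei.

This approach rests on one carcinoma line and one inhibitor, and other laboratories report mixed outcomes. Junctional load stimulates some epithelia, so establish the direction in yours and confirm it by blocking FAK another way.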